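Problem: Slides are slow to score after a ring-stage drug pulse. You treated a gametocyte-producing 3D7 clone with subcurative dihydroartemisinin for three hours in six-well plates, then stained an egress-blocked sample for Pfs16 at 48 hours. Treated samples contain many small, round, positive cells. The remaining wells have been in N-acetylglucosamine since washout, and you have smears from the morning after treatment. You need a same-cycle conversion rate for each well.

Solution: Wait until day 4 after treatment and count only unmistakable gametocytes on Giemsa smears, meaning D-shaped or elongated cells. Express them per red cell, omitting anything round and ambiguous. Read total parasitaemia from each well's day-1 smear, then calculate 100 × day-4 gametocytaemia / day-1 parasitaemia. List gametocytaemia beside the rate so that a shrinking denominator is visible.

Reason: More careful scoring of the fluorescent slides cannot establish what those round cells will become. In the cycle when rings meet this drug, Pfs16 positivity can increase without a detectable increase in sexual development, enough to make no effect look like induction. A single nucleus is no guarantee either, as arrested asexual cells can share that feature.

Check: Evidence for this behaviour is narrow, so work out treated-to-control ratios by both methods for your clone. Claim induction only when morphology or an independent reporter supports it, and file the antibody result separately as marker positivity.

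If treated wells have few gametocytes: Take later smears from both arms to look for delay, and verify in an unblocked culture that most parasites survive the dose.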